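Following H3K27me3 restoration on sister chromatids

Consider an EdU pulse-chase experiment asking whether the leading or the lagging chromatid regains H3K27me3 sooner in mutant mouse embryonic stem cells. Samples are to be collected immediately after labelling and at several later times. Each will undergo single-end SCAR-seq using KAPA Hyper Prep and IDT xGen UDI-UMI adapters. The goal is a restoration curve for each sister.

Both curves depend on assigning reads to the correct chromatid. Libraries prepared in this way appear to yield the complement of the nascent strand, which would credit each sister with the other's kinetics. The time course would still look sensible, because asymmetry fades at the same rate under either sign.

Before fitting anything, carry H4K20me2 from MCM2-2A mouse embryonic stem cells through the identical workflow. Calculate (F − R)/(F + R) from its forward and reverse mapped signals, adding no correction. This mark strongly favours the leading strand in that mutant, so the profile should rise from negative to positive as it crosses an initiation zone from left to right.

If it does, retain the formula. If it falls instead, first try multiplying by −1, giving (R − F)/(R + F), for the control and every identically handled time point. Make the change once: also exchanging the sister labels during fitting would undo it. Confirm that the control now rises, and build both restoration curves on that orientation.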